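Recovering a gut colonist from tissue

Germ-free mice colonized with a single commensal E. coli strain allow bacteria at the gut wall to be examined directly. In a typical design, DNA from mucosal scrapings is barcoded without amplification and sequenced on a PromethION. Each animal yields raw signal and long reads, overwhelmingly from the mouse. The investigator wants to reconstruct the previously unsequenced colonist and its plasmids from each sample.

Even with only one microbe present, a read that fails to map to the mouse is not necessarily microbial. Repetitive host DNA also escapes mapping, and an assembler may turn it into spurious plasmids or a fragmented, knotted graph. Positive evidence of origin comes from Dam, a bacterial enzyme absent from mammals. Its product, 6-methyladenine, is reliably detected in native reads without a bacterial reference.

Call this modification during basecalling and retain the MM and ML tags. After host alignment, score every read by the fraction of its confidently called Dam sites that are methylated, taking probabilities above 0.8 as modified and below 0.2 as unmodified. Provisionally accept unmapped reads with at least three calls and a score of one half or more. Adjust the threshold to exclude nearly all known mouse reads, and only then estimate depth and assemble.

The approach has had little validation, so run an unfiltered non-host assembly alongside it. Small plasmids may offer too few sites to pass, and any apparent absence calls for PCR and a search of discarded reads.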